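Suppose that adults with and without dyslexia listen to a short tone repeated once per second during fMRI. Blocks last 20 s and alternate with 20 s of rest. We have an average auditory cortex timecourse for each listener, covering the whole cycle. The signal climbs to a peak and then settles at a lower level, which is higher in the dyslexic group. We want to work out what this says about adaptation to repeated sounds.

Assume that nobody adapts. Let every tone produce an event e(t), equal to 1 for one second and −u for the next three. Its net area is A = 1 − 3u.

Convolving e with a unit-area single-gamma filter peaking at 5 s gives the response h(t), also of area A. With tones T seconds apart, linear summation gives

y(t) = Σ h(t − kT).

Early on, this sum contains mostly positive parts, so the peak depends only weakly on u. Later, every phase of h contributes at once, so the plateau approaches A/T. After the block, the positive parts expire first, exposing a dip that deepens with u.

For u = 0.20, A is 0.40. For u = 0.14, it is 0.58. The plateau rises 45% without any adaptation. Both late minus early and late divided by early inherit this dependence, so we need the dip as a third measurement. The procedure follows.

1. Calculate percent change from a recovered baseline at −4 to 0 s.
2. Average each listener's transient (4–6 s), sustained response (12–20 s), and offset (26–30 s), verifying the windows on pooled data. By 8–12 s, undershoot may already contribute.
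3. Contrast the groups on these and on sustained minus transient.
4. If offsets may differ, hold u roughly constant by comparing sustained responses in offset-matched subgroups. Add the regression sustained ~ group + transient + offset.
5. Compute y(t), tuning only u to each group's offset, and check whether the observed gap emerges.

Equal transients with a shallower offset in the higher group are compatible with accumulation alone. Unequal transients may reflect gain. A gap remaining when confidence intervals show both to be comparable favors altered adaptation.

The model is qualitative and only lightly tested. Both mechanisms can coexist, and adjusting for offset can erase real effects with a shared cause. Nothing here identifies u as neural or vascular, so it does not demonstrate inhibition.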